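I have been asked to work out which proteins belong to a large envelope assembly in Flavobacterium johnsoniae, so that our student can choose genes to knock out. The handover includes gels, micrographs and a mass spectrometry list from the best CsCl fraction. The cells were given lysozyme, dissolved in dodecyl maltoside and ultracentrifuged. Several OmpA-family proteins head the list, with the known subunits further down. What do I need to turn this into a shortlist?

I need a cleaner preparation before choosing genes. Those top hits could be riding on peptidoglycan fragments that escaped digestion in whole cells and then sedimented and banded beside our assembly. I'll start with detergent, clarify, and ultracentrifuge. Then I'll resuspend the pellet with detergent, lysozyme (0.5 mg/mL) and EDTA (5 mM), give it 15 minutes at 37 °C, and spin it down again. Freed passengers should stay in solution. The tethering is only inferred, so I'll run the old order alongside and see which hits drop away.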